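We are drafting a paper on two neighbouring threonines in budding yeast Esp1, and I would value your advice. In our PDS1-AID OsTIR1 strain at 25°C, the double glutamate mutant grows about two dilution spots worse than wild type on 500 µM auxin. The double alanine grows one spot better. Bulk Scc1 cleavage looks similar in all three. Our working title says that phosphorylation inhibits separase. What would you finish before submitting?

Submitting now could put the wrong sign in your title. Auxin may leave enough Pds1 to activate separase without controlling it, in which case your glutamate mutant is probably the more active enzyme.

Begin by comparing centromeric wild-type ESP1 against empty vector in the degron parent, under your present conditions. If the additional copy reduces growth, interpret glutamate as raising activity and alanine as lowering it. Rescue would invalidate that inference, and no difference would leave it unsupported. Suppression by poorly cleaved Scc1 lacking its Polo sites would strengthen the case for excess activity. Skip pds1Δ, which both mutants could worsen.

Next, quantify residual Pds1 in synchronized cultures and film spindles for premature elongation. Measure Smc3-GFP between poles under 2 µm apart as well. Normal enrichment is roughly 1.5 times nuclear background, and hyperactivity should erode it beyond depletion alone. Your Scc1 blots could easily miss this difference.

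The precedent covers only one strain background, so let your dosage control decide the title, and describe activity in cells without claiming faster catalysis.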